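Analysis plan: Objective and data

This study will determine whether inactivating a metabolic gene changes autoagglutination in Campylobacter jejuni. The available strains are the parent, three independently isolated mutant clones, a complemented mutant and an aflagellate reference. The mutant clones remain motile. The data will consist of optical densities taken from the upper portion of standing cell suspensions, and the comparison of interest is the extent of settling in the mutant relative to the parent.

The planned primary comparison is at 24 hours in Mueller-Hinton (MH) broth containing 0.002% Tween-20. A motile mutant may have a partial flagellar defect, which can go unseen in both customary phosphate-buffered saline (PBS) and plain MH broth. The detergent may reveal rate differences by weakening adhesion, although that explanation is untested.

1. We will harvest overnight growth of every strain from MH agar into MH broth. All three clones will be tested to guard against phase variation.
2. Triplicate glass tubes will each receive 5 mL of suspension at an OD600 of 1.0, including 10 µL of 1% Tween-20.
3. We will immediately withdraw the top 1 mL and read its OD600 against the same medium.
4. The remaining 4 mL will stand undisturbed in air at room temperature. We will carefully withdraw the top 1 mL at 24 and 48 hours. The later reading is secondary because a slow mutant can catch up.
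5. Percent autoagglutination will be calculated as 100 × (initial OD − later OD) / initial OD.

The parent should settle, and the aflagellate reference should remain almost wholly suspended. An intermediate value will indicate a partial defect, and a gap that closes by 48 hours will suggest slower agglutination. Good separation of the controls will not be taken as proof of sensitivity to partial defects.

Support for this medium is limited to one gene, with only a qualitative comparison of media in one background. Our pilot will therefore include PBS and plain broth. If parent and mutant both clear by 24 hours, we will add earlier readings from separate tubes. We will then fix the conditions, repeat with fresh cultures, and report every medium tried.

Findings will be checked by complementation, flagellar counts under electron microscopy, and swimming in 0.4% MH agar, since other agars can mask a swimming defect. A negative result in one medium will not be interpreted as normal flagella.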